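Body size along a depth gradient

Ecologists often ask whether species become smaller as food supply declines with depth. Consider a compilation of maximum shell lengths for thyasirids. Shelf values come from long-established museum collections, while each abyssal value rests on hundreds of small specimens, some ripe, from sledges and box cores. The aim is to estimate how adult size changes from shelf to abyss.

The usual approach regresses recorded maxima on water depth, which can mistake a gear limit for dwarfism. Sledges and cores may consistently miss large animals that are deeply buried, sparse or aggregated, and ripe individuals may still be growing.

Before fitting, check each species against deep-digging, high-volume hauls, identifying large shells by prodissoconch or DNA because shape changes with growth. Treat unchecked maxima as lower bounds, and see whether the trend survives among checked species alone. Many species really are minute, and the evidence for missed adults is too thin to supply a correction factor.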